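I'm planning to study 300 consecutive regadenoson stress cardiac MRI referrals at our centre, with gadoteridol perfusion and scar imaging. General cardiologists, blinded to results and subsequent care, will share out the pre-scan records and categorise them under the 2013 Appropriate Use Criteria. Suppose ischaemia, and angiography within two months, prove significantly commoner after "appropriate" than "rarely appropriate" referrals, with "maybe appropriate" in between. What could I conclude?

The Appropriate Use Criteria match a patient's symptoms, pre-test probability, ECG, exercise capacity and previous testing to a listed clinical scenario, each with a fixed rating. They are meant to identify referrals in which imaging is likely to be useful, so ischaemia and subsequent angiography are sensible outcomes to compare.

Choosing the scenario takes some judgement, and your cardiologists would probably classify some borderline records differently. To create a false gradient, though, their choices would have to track the outcomes for reasons other than the clinical information. They see only pre-scan records and are blind to results and later care. With records shared out without regard to outcome, disagreements will mostly move patients between neighbouring categories, which tends to blur differences. Reviewer variation could change the exact percentages, but it is not a plausible explanation for a significant, ordered trend.

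You could conclude that, at your centre, the 2013 criteria stratify stress cardiac MRI referrals by diagnostic yield and downstream care. "Appropriate" referrals more often reveal ischaemia and are more often followed by angiography within two months than "rarely appropriate" ones, with "maybe appropriate" intermediate. The two findings are linked, since a positive scan commonly prompts angiography. Report each category's size and both rates with confidence intervals, together with a test for trend. The result would support using the criteria to guide and audit your referrals.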